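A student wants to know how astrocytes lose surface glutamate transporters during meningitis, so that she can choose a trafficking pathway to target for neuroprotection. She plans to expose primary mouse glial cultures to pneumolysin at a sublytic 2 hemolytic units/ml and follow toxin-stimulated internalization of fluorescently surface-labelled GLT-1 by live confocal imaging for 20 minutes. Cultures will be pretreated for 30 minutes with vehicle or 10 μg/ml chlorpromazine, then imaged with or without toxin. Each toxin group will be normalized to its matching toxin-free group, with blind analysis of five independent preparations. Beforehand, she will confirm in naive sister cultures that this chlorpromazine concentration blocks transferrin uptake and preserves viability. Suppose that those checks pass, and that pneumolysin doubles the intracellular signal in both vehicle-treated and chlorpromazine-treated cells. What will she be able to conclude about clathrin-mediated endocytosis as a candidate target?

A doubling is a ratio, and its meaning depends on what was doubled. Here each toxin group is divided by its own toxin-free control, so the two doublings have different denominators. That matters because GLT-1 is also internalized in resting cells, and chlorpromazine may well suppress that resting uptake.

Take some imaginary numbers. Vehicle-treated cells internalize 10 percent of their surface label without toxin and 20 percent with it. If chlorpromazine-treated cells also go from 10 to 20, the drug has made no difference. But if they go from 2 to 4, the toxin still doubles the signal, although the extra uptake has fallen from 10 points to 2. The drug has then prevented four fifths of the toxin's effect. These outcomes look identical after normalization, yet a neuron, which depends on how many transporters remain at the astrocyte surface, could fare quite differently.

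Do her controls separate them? They do not, although her unnormalized values will. The controls leave a harder question open, which is whether cells remain intact when they receive both agents. Each was judged tolerable alone, yet chlorpromazine inserts into the same membrane that pneumolysin perforates. If the drug makes that membrane more vulnerable, 2 hemolytic units/ml may no longer be sublytic. Label entering through leaks or wound repair could then conceal a real block of clathrin, even if the absolute increases matched. Blinding and five preparations would simply reproduce the artefact.

This is only a risk, but it could make her abandon the right target. For now she can report that chlorpromazine did not reduce the fold increase at this dose, and clathrin remains a candidate. She should measure propidium iodide entry during imaging in every group, especially the combination, and retest with less toxin. A failure to inhibit will count against clathrin only at a dose where the toxin still stimulates uptake and the drug adds no permeabilization.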